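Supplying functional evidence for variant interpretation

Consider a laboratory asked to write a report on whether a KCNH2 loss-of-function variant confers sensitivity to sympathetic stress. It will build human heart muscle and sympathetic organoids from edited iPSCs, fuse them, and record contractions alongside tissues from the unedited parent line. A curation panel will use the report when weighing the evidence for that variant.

The report depends above all on the stimulus chosen. When muscle and organoid both carry p.R744del or p.G749A, isoprenaline produces a faster, regular beat, while nicotine under atropine produces irregularity absent from isogenic controls. An isoprenaline-only assay can therefore hand a panel false reassurance. This behaviour is established in one genetic background, and other variants need their own test.

Innervated edited and parental tissues should each receive two separate challenges at calcium giving half-maximal force: 1 µM isoprenaline, and 30 µM nicotine under 100 nM atropine. The standard deviation of beat intervals during the opening 30 seconds is compared with baseline and between genotypes, with traces examined for extra beats.

Two checks support interpretation. Innervated controls should accelerate with the nicotine challenge and slow again with propranolol, although about three in ten fail to respond. Neuron-free mutant muscle also receives that challenge, and direct drug action is suspected only if irregularity exceeds its own resting level.

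Report both challenges, and never submit a negative isoprenaline response alone as evidence against sympathetic triggering.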